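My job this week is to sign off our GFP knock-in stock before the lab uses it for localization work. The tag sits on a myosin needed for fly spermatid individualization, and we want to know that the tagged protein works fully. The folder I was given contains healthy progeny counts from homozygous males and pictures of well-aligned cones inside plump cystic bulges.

A partly crippled protein could give me this same folder. Working cysts would supply the progeny, and cones can look fine in cysts that fail.

I need electron micrographs of testis cross-sections from several tagged and untagged males, two to four days old. I'll restrict scoring to mature, central cysts with differentiated mitochondria and dense major derivatives. I'll record individual membrane enclosure first, then leftover cytoplasm separately, because wrapping doesn't guarantee clearance. I'll sign only if both failure fractions per male match the untagged stock within a limit I set beforehand.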